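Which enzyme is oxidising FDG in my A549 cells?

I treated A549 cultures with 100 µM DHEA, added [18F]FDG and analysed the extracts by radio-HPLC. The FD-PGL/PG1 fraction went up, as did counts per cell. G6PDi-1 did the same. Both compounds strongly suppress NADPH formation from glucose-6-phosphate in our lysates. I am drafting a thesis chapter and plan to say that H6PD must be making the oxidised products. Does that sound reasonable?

Best answer: That draft could credit the wrong enzyme. It assumes that a drug which stops G6PD oxidising glucose-6-phosphate also stops it oxidising the tracer. In fact, both of your drugs can increase FD-PGL/PG1 in cells where G6PD knockdown removes roughly two thirds of it and H6PD knockdown leaves it nearly intact. The drug effect may depend on the substrate, although greater substrate supply or slower product removal could also be responsible.

Here is how to settle it.

1. Give priority to separate G6PD and H6PD knockdowns, with a control siRNA. Immunoblot both proteins to choose the day, usually about 72 hours after transfection. Your two matching drug results are no substitute.
2. Set up four lysate conditions: glucose-6-phosphate and FDG-6-phosphate, each with vehicle or inhibitor. Begin at 30 mM substrate and 0.6 mM NADP+, monitoring 340 nm. Oxidation of the analogue may be weak and appear only with DHEA, so an inactive untreated lysate does not rule out G6PD.
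3. Label control, knockdown and drug-treated cells for one hour in 1 g/L glucose. Add each drug with the tracer or an hour earlier.
4. Extract with cold methanol and buffered saline (3:1). Use a strong anion-exchange column and phosphate gradient, and identify peaks with enzymatically made standards. Report lactone plus acid, because hydrolysis is spontaneous.
5. For peaks reaching five times background, calculate fraction = peak area/summed areas. Then estimate amount = fraction × uptake per cell.
6. Look at FDG-1-phosphate, since an accompanying increase points to wider metabolic changes.

Name an enzyme in your chapter only if its knockdown lowers FD-PGL/PG1. The rise alone demonstrates neither drug failure nor faster flux of ordinary glucose.

This pattern rests on limited data, and other groups' findings are mixed, with some supporting a role for H6PD in uptake. Let your own A549 knockdowns decide.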